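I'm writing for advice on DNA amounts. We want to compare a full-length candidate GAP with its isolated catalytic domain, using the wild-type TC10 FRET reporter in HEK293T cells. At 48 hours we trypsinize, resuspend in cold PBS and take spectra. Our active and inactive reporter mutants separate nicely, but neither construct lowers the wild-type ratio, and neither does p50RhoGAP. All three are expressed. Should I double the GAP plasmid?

Keep your DNA amounts and stop detaching the cells. Trypsinization can switch this reporter from nearly fully on to baseline, so even p50RhoGAP appears inert. The mutants still separate because their states are locked, and cold PBS is no guarantee of protection.

First, use your existing reporter-only spectra to calculate (R − R_inactive)/(R_active − R_inactive), where R is the blank-corrected 527/475 nm emission ratio. A value near zero means your negatives say nothing about either construct.

Next, repeat in coated, clear-bottomed wells, adding Rap1GAP1 as an unrelated control. At 48 hours, fix in place with 3.7% formaldehyde for 15 minutes, wash with PBS, and read from underneath with 433 nm excitation. Check the fixed controls against live attached ones.

Once reporter alone scores near one and p50RhoGAP pulls it down, compare your two constructs across at least three independent transfections. A decrease will show an effect in cells, without proving direct action.

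Should you later test GEFs, go back to trypsinized suspensions, whose low baseline leaves room for a rise.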